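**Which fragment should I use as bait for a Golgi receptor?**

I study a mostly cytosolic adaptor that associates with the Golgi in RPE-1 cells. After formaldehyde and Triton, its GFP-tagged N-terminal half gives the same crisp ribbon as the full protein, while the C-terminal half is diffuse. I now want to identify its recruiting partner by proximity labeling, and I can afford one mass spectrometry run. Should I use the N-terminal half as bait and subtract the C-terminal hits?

**Best answer**

Measure targeting live before choosing. Permeabilization can drain soluble protein, so a barely recruited fragment may leave a convincing ribbon, even when another looks diffuse. Processing can also erase real binding, in which case your subtraction could discard the receptor.

Express both halves, the full protein and free GFP at similar, near-endogenous levels. Add an independent live Golgi marker and take confocal images at 37°C that capture the cytosol without saturating the ribbon. Mask the Golgi from the marker alone, subtract background, and calculate 100 × summed GFP in the mask / summed GFP in the cell. Cover 20–30 cells per construct across separate transfections.

Use the N-terminal half if its share approaches that of the full protein, which may itself be small. Otherwise, use full-length bait. Accept the C-terminal half as a control only if it scores near free GFP.

Evidence on these artifacts varies between labs, so also compare each fragment before and after processing to see whether yours are affected.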